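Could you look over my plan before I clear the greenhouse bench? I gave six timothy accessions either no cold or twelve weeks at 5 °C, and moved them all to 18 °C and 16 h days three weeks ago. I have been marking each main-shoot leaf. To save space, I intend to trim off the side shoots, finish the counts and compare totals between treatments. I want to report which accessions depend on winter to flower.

Timothy can head weeks earlier after chilling with almost no change in final leaf number, and plants that never flower may also have few leaves. Equal totals would therefore leave your question open.

Keep the plants whole until about day 100. Record when each heads, and report how many never do. Then score every tiller as vegetative, elongating (palpable nodes but a vegetative apex) or generative, opening any uncertain tips. Work out the generative percentage for main and side tillers separately, because main tillers are satisfied by less cold.

An accession is cold-requiring if only chilled plants head, facultative if chilling advances or increases heading, and unresponsive if unchilled plants head just as promptly and fully. Write "at 16 h" beside each verdict. Northern material that needs cold on your bench may flower without it at 20 h.

Runs can disagree, so repeat yours with known northern and southern checks. Use 0, 2, 10, 12 and 15 weeks of short-day chilling, timed to finish together, to learn how much cold is enough.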